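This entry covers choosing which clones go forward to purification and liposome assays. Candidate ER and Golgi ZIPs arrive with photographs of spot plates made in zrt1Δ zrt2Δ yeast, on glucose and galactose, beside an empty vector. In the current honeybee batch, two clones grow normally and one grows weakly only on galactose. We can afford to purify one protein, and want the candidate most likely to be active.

The weakness appears only upon inducing an organellar ZIP, so it may reflect transport overloading the cytosol with zinc, even in this host.

1. Keep the weak clone, since it could be your best.
2. Respot it beside the vector on galactose with and without 20 µM cell-permeable TPEN, lowering the dose if the vector suffers. Harm from added zinc would be harder to interpret.
3. Advance it if its own growth improves, because chelation should not relieve expression burden or organelle depletion.
4. Confirm with zinc add-back, because TPEN binds other metals and this pattern rests on one transporter.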